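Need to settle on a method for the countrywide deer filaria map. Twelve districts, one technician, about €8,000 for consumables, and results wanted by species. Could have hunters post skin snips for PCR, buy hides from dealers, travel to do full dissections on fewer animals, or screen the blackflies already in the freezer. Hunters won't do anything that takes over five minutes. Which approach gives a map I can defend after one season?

I would have hunters post skin snips for PCR. It is the only option that lets one technician cover twelve districts with species identifications tied to individual deer and known locations.

Aim for 30 adults of your main deer species per district, and send out about twice that many kits. Thirty negatives put detectable prevalence below roughly 10% with 95% confidence, although estimates near 50% will carry margins of about 18 percentage points.

Microfilariae of different species gather in different skin regions, so ask for two fingernail-sized pieces, from the ear and belly midline. Supply a disposable blade, numbered tubes, a prepaid envelope and a card for location, date, host species, sex and age class. Use ethanol if postal rules allow, or otherwise silica gel.

Pool each animal's snips, screen with a general filarial cox1 or 12S PCR, and include blanks and a deer DNA control. Mixed infections can defeat Sanger sequencing, so type positives by species-specific PCR or pooled amplicon sequencing. Allow roughly €2,500 for kits and postage, €2,500 for extraction and screening, and €2,000 for typing, leaving €1,000 for validation and repeats.

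Before the kits go out, dissect 15 to 20 local deer, searching both hide and carcass, and test their snips. This checks your sampling sites, indicates what snips miss and supplies identified adults for reference sequences. Map the results as prevalence detectable in skin, with sample sizes and confidence intervals.

Full dissections are better for burdens or for species with microfilariae in blood, such as Setaria, but would cover too few animals. Dealer hides often lack reliable origins and could make a common species look absent: in red deer, Onchocerca jakutensis nodules come away with the hide, while those of O. flexuosa tend to stay on the carcass. The blackflies are useful supporting evidence, but reflect where you trapped and miss filariae with other vectors.

Check returns monthly, and send the technician to a large hunt or game larder in any district that falls behind.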